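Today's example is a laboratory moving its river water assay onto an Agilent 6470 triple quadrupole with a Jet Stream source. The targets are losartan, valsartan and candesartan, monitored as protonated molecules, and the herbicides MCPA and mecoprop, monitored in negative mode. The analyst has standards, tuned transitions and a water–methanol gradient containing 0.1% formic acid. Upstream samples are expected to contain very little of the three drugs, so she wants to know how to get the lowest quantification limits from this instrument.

Most of you would keep the formic acid and adjust the gas temperatures, since a protonated ion seems to call for an acid. That can leave nine tenths of the sartan signal unclaimed. On a Jet Stream source, replacing the acid with 1 mM ammonium fluoride can raise [M+H]+ about tenfold for most sartans, well beyond the doubling or tripling you might guess.

Do not expect the herbicides to follow. Despite fluoride's reputation in negative mode, they move by only about 20–40%, as do perfluorinated acids. The reason for the difference is unsettled, and the evidence for tenfold is narrow, so our analyst must measure it on her own instrument.

First, she prepares the fluoride eluent without formic acid and checks each compound in both polarities. Next, she makes a standard at about 5–10 ng/mL for 2 µL injections. It has to remain linear with ten times the signal or more, because saturation would conceal the improvement.

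She injects replicates under each additive, flushing thoroughly at the changeover. She also opens the acquisition windows wide, since the new pH will move her peaks. For each compound, she divides the mean fluoride area by the mean formic acid area. That is its gain, and some sartans may fall short of ten.

Which compounds get to choose the eluent? Those that change the most do. If the sartans respond as expected, she adopts fluoride and measures the herbicides in negative mode within the same run.

She then finds the concentration at which each weaker transition has a signal-to-noise ratio of 10, to establish that detection has really improved. Finally, she tests river extracts, calculating 100 × (spiked extract area − unspiked extract area) / solvent standard area. She aims for 80–120% and keeps labeled surrogates to correct for any remaining suppression.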